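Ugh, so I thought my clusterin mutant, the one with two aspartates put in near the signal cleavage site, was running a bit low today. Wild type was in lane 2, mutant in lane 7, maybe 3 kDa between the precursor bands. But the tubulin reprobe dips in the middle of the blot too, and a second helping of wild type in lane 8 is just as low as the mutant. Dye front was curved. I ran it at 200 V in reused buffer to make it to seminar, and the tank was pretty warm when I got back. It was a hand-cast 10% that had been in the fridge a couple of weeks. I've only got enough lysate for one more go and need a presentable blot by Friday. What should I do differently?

Run a fresh gel slowly in fresh buffer, with wild type and mutant next to each other. Today's shift was a gel artefact: wild type in lane 8 ran just as low and tubulin dipped too, so nothing here suggests the mutant differs. The warm tank and curved front point to overheating at 200 V, probably helped by the reused buffer and perhaps the ageing gel.

Cast a new 10% the day before, or use an in-date precast with its matching buffer. Check that the inner chamber doesn't leak, and fill the outer tank to the maximum mark with cool buffer so it carries heat away. Run at 80 V through the stack, then 100 to 120 V, allowing about two hours for a mini gel. If the tank warms or the front starts to bend, turn it down and add an ice pack.

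Rinse the wells and use the central lanes, loading wild type, mutant, wild type if you have enough, with a ladder on either side. Match the volumes and buffer composition, and put the same volume of 1x sample buffer in every empty well to keep the lanes straight. Add fresh reducing agent, heat as usual and spin before loading.

Since the lysate is precious, cast two gels together and rehearse on one with ladder and any spare lysate. If that runs straight, commit your samples, ideally by Wednesday so you have time for an overnight primary and a reprobe. Check the transfer with Ponceau and photograph it, which also gives you a loading control. Probe clusterin first and don't cut the membrane between the two targets, as the roughly 60 kDa precursor sits close to tubulin. Take several exposures so that one is unsaturated.

Keep today's membrane as your fallback, since lanes 7 and 8 already give an honest side-by-side comparison. On the new blot, expect the two precursors to line up.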